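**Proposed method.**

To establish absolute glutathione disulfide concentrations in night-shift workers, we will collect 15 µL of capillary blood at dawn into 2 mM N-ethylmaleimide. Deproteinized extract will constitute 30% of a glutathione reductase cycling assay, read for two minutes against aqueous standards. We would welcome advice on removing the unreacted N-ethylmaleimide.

**Colleague's comment.** Your samples will reach the assay with a chemical history that your standards lack. Remnants of that history can weaken detection, much as the preservative thimerosal follows a vaccine onto an antibody plate and lowers the signal, possibly by damaging the reagents. Your likely remnant is extraction solvent, and since a slower reaction means less disulfide, you would understate the workers' levels.

Please avoid the customary dichloromethane. It sacrifices roughly half the rate, probably by lingering in the aqueous phase, and chloroform and ethyl acetate sacrifice more. Specify three two-minute extractions of 150 µL supernatant with 750 µL 1-octanol, keeping the lower layer each time. This maintains about 95% of the rate without a drying step. Give the standards the same treatment, including the acid.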